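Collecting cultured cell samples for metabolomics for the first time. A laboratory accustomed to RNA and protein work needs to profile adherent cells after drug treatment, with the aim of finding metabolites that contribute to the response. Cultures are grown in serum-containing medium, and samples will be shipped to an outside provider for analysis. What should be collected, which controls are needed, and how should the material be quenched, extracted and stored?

Collect cell extracts and matching spent medium from five or six replicate cultures per condition, with about one million cells each. Sample early, at around 2 to 6 hours, and again at 24 hours, since changes that precede the response are better candidates for causing it.

Include time-matched vehicle controls, medium incubated without cells, and empty wells taken through the extraction. If available, add a related drug that reaches the same target without producing the response, and prioritize changes unique to the active drug. Keep the serum lot, confluence and feeding schedule constant, and count parallel wells for normalization.

Confirm the provider's requirements first, but this method suits most polar metabolites:

1. Save 200 µL of medium, spin out debris and freeze the supernatant.
2. Aspirate the rest and rinse once with cold 0.9% saline in under ten seconds. Avoid trypsin, which causes leakage.
3. Immediately add 1 mL of 80% LC-MS grade methanol, prechilled to −80°C, per well of a six-well plate, and place on dry ice.
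4. After 15 minutes, scrape, transfer and vortex.
5. Spin at 16,000 g for ten minutes at 4°C.
6. Store supernatants at −80°C and ship on dry ice, requesting pooled QCs and a randomized run order.

Ask the provider to check both cellular increases and decreases against the raw medium data. A metabolite that falls in cells may be an exported signal, too dilute in medium for automatic peak picking.

Lipids need a different extraction, such as MTBE and methanol. Metabolites can turn over in seconds, so rehearse on a spare plate and handle one plate at a time, using labels that survive methanol.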